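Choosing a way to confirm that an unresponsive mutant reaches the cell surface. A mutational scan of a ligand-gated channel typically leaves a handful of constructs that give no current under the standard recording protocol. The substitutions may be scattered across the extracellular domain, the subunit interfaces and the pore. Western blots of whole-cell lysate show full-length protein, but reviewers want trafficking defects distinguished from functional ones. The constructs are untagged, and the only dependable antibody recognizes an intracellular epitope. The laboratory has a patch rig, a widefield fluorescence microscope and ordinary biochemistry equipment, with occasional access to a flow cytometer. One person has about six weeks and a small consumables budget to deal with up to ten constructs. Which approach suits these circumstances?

Cell-surface biotinylation suits this best. It needs no tags, and the intracellular epitope is fine because detection follows lysis. Ten constructs in triplicate should fit into six weeks.

1. Spend the first week on wildtype, untransfected and no-biotin controls, using one 35 or 60 mm dish each. Polylysine coating limits cell loss.
2. Wash in ice-cold PBS with calcium and magnesium, then label with freshly dissolved sulfo-NHS-SS-biotin at 0.5 to 1 mg/mL for 30 minutes on ice.
3. Quench with 100 mM glycine, lyse, save some input, and capture equal amounts of protein on NeutrAvidin beads.
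4. Wash and elute in sample buffer with 50 to 100 mM DTT at 37 °C for 30 minutes, since boiling can aggregate channels.
5. Blot surface and input fractions, comparing their ratio with wildtype on each gel. Probe for transferrin receptor to check recovery and GAPDH to detect leaky cells.

For a heteromer, make sure the detected subunit cannot reach the surface without the mutated one. Retest surface-positive mutants with much more agonist before calling them nonfunctional.

If the signal is too weak, an extracellular HA tag with staining of unpermeabilized cells is the fallback, though it requires cloning and functional validation. A fluorescent toxin, where available, is quicker, but extracellular mutations may disrupt its binding.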